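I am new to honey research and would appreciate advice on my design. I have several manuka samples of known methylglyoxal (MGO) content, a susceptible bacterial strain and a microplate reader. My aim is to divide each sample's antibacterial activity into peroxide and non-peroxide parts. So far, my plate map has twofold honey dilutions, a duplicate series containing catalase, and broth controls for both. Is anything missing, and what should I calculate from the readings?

The main thing missing is a test of what catalase does to MGO. It can reduce MGO inhibition, for reasons that are still unsettled, so treating all rescue as peroxide can overestimate that part.

Add artificial honey matched to each sample's MGO, and give it the same two dilution series. Include sugar-only wells, and use just enough catalase to clear peroxide spiked into honey.

Collect readings for a full 24 hours. Below the inhibitory concentration, manuka chiefly makes growth start later, which a final reading conceals. Note when blank-corrected OD reaches one tenth of the untreated maximum. Each delay is that time less the appropriate broth control's time. Set aside wells that never reach it, marking them as over 24 hours.

For every dose, work out how far catalase shortens the delay in real honey (P) and in its artificial partner (R). Express both P − R and P as fractions of the real honey's catalase-free delay. These roughly bracket peroxide's share, although P must exceed R beyond replicate error to show any contribution. The calculation still lacks validation, so compare it with measured peroxide production.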